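A timetable made for fast cases makes slow ones look like failures. The drug MG132, added as chromosomes separate, halts division in some human cell lines. Fly S2 cells carry on and seem resistant, yet they can arrest if dosed 30–60 minutes earlier, probably because uptake is slow.

Similarly, an inhibitor is called reversible if dilution revives its enzyme. Some pass that test after one hour but not after twelve, probably because their permanent bond forms slowly. Both mistakes come from allowing too little time.

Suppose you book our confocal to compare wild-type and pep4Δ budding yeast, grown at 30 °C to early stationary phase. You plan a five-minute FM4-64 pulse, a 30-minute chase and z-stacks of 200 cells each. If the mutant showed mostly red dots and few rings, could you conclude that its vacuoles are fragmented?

That chase comes from rapidly growing cells, and anything slower will be caught unfinished. Like the drug, the dye needs time to act, and imaging, like dilution, ends the wait. Dye still in endosomes makes dots, so you could report fragmentation in cells with intact vacuoles.

For unknown reasons, delivery slows in early stationary phase. Allow wild type about three hours. Both pep4Δ and atg15Δ are slower still and often incompletely labelled by then, so we ask users to pilot each strain, trying three, four and five hours in spent medium. Longer chases may not suffice, so check rims against transmitted light before scoring any vacuole as fragmented.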